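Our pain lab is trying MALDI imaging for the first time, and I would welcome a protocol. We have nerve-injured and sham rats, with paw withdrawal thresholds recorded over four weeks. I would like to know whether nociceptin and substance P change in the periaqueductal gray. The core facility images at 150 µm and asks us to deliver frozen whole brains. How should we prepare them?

Rapid dissection followed by snap-freezing is what nearly everyone tries, and it could leave you with no nociceptin to compare. Frozen tissue still holds working peptidases, which have already acted during cooling and likely act again when sections thaw. Deliver brains that were heated before they were frozen.

Borrow a conductive heat stabilizer and have it waiting at 95 °C. Each brain goes into the holder intact, straight from the skull. Remove the air, pick the structure-preserving setting for fresh tissue, and get heating under way inside one minute of decapitation. Match that interval between injured and sham animals. Never cut the cycle short, particularly as your target lies deep. Afterwards, freeze the brains and hold them at −80 °C.

Warn the facility to expect slightly squashed, drier tissue with small cavities. At their resolution, that is a small price for severalfold stronger signals from many intact peptides.

I cannot promise the size of the effect in your region. Confirm it against a few conventionally frozen brains, looking for higher substance P, lower substance P(1–9) and thus a smaller fragment-to-parent ratio.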